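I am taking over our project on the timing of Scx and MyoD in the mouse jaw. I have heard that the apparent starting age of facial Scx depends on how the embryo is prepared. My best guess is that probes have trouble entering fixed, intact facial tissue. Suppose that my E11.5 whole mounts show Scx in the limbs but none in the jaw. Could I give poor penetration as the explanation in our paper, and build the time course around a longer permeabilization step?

The discrepancy itself is real. At E11.5, fixed and cleared whole mounts give no jaw Scx by light sheet, even when twice the probe makes ribs and limb obvious. Fresh-frozen sections on the confocal do reveal a low level in facial mesenchyme.

But no, I can't state that penetration is the cause. Those workflows differ in fixation, sectioning, clearing and microscope all at once. Restricted access is plausible, but so is losing dim signal during clearing or failing to record it by light sheet. I can offer my idea only as a possibility. Nor should I build on it, since a jaw that stayed blank after longer permeabilization would tell me nothing firm about onset.

I don't need the explanation to use what works. I'll freeze embryos unfixed in OCT, cut the face, hybridize both genes on slides and image by confocal without clearing. I'll check dim signal against a matched no-probe slide and confirm that it is in the jaw. Because both genes are detectable by E11.5, I'll section E10.5 as well before attempting to order them.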